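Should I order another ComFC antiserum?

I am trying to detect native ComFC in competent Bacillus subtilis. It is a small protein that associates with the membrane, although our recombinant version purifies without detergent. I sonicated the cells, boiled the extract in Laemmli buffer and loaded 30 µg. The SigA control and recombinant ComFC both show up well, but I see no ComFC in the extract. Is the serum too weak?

Try an unheated sample before ordering. Boiling in SDS can erase the signal of even a small, soluble, membrane-associated protein, and neither control excludes that loss in your extract.

Sonicate wild-type and deletion cells on ice with protease inhibitors, add reducing Laemmli buffer and split each extract. Keep half at room temperature for 10–15 minutes, heat half at 95 °C for 5 minutes, and promptly run equal amounts together. Use whichever treatment gives the strongest band that the mutant lacks. Evidence for this effect is narrow, so let your blot decide.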